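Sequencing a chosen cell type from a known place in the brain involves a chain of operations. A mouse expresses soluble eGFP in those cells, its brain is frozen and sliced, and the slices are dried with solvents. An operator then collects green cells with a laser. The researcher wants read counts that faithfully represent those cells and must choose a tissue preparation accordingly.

Useful reads require both visible cells and intact RNA. Freezing untreated tissue weakens the fluorescence, while aldehydes retain it through crosslinking that impairs RNA recovery. We therefore need protection without crosslinks. Sucrose supplies it, possibly by limiting freezing damage and eGFP leakage, although that explanation is unproven.

Accordingly, perfuse 20 ml of phosphate-buffered saline and 20 ml of 20% sucrose, soak overnight in cold 30% sucrose (both in that buffer), and freeze in −40 °C isopentane. Confirm on a pilot slide that bright cells remain discernible after ethanol, xylene and drying, and that the RNA integrity number exceeds 8.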